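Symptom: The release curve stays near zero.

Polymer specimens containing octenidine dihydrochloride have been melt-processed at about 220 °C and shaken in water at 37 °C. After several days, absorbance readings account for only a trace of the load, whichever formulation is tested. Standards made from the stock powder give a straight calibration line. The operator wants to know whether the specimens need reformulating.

Likely cause: The medium may be unable to dissolve the processed drug. Such heat can sharply reduce octenidine's water solubility without abolishing its activity. Standards made from unheated powder will not reveal this.

Remedy: Before reformulating, repeat the test in 2 wt% Tween 20, made from 20 g surfactant and 980 g water. Hold some drug at 220 °C for five minutes, adding any earlier extrusion exposure, and determine its solubility in this solution at 37 °C. Use 20 mL per specimen, or more if 3 × drug load / heated-drug solubility exceeds that. Read at 280 nm with standards in the same medium and drug-free specimens as blanks.

Interpretation: If release climbs, potentially from a trace to most of the load, the medium was limiting. If it stays low and extraction recovers the drug from the specimen, the polymer is retaining it.

Caution: Support for this remedy is limited, and Tween may also work by wetting the polymer. Check the cause by comparing heated and unheated powder in water. Use simulated wound fluid to judge likely delivery.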